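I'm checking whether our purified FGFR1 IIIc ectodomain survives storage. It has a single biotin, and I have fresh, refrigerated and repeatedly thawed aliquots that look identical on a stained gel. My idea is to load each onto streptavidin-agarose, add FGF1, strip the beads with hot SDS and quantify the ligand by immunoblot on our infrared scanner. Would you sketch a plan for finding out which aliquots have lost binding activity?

The most useful change is to switch the ligand to FGF2. Streptavidin-agarose can retain a good deal of FGF1 on its own, whether the receptor is purified or comes from lysate. Your scanner cannot tell where the eluted ligand was bound, so a ruined aliquot could appear usable. FGF2 carries more positive charge, but that is not a reliable guide to sticking on this resin.

First, dispense equal volumes of equilibrated beads. Load equal amounts of each ectodomain preparation for an hour at 4°C, leaving one portion of beads with buffer only. Rinse away unbound protein.

Next, incubate every portion, including the empty beads, with 5 µg FGF2 for an hour at 4°C. Added heparin is not required.

Wash all portions identically in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.3% Nonidet P-40, then in PBS. Boil in Laemmli buffer and measure both FGF2 and ectodomain within the scanner's linear range. Biotinylated protein can elute incompletely, so verify receptor loading from the input and unbound fractions as well.

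Look at the empty beads before anything else. Their FGF2 signal should be a small fraction of that from fresh receptor. Support for this recipe is slim and comes from lysate work, so this contrast is your check that it transfers. If the contrast is poor, try less resin or additional washes, because subtracting a large blank gives an unstable answer.

Once the blank is low, subtract it from each ligand signal, divide by the amount of captured ectodomain, and express the stored samples relative to fresh material.

Finally, repeat with decreasing FGF2. A saturating dose can reveal a loss of functional receptor while hiding weakened affinity in the receptor that remains.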